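How much I find in a place depends on how fast it leaves as well as how fast it comes. Today's reading had a good example. An HA-tagged protein can carry RNA into plant peroxisomes efficiently and still be almost undetectable inside them. Possibly the tag hastens its breakdown or export. The accumulated cargo is better evidence of import than the carrier is.

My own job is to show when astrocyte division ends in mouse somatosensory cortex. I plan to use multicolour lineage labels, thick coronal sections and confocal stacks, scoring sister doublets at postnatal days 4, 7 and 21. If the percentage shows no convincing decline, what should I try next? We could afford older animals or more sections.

I too would be judging entry by occupancy, which fails when length of stay varies. The carrier possibly leaves too fast, making import look poor. My pairs could leave too slowly, making division look prolonged, and more sections wouldn't correct that.

In fact, I should expect a flat curve, near 20% of labelled astrocytes at each age, with proliferation all but over by day 21. Older sisters disperse less and many apparently stay adjacent, though that is inferred from fixed tissue. Doublets therefore can't tell me when division ends. I'll stain spare sections for Ki67 first. Then I'll give new pups EdU 24 or 48 hours before fixation, timing the decline by the labelled fraction and checking separation by sister spacing at days 4 and 7.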